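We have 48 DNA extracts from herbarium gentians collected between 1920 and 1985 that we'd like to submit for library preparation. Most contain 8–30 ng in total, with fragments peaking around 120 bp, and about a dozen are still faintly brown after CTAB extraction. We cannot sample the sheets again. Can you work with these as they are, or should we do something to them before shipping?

These should be workable as they are, so please don't clean them further before shipping. Totals of 8–30 ng at around 120 bp are normal for herbarium material and usually enough for genome skimming or target capture. Every purification loses DNA that you cannot replace.

The brown tint probably comes from oxidised phenolics, which can inhibit library enzymes, although faintly coloured extracts often work. I'd start with a pilot of two clear and two brown extracts from your better-stocked samples, using no more than half of each. A qPCR assay spiked with a little extract can check for inhibition first. If only the brown ones struggle, they should get a single cleanup on a silica column that retains short fragments, such as MinElute. For mild inhibition, using less extract may be enough.

The libraries should be made without shearing or enzymatic fragmentation, using a low-input protocol with diluted adapters and unique dual indexes. Bead cleanups need adjusting to retain short inserts, and cycle numbers are best set by qPCR, often around 10–14. If clear extracts also perform poorly, single-stranded preparation is the fallback, as it recovers more damaged molecules. It is also worth the extra cost for your weakest samples. Paired 75 or 100 bp reads are sufficient.

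Send the extracts in their current buffer, in tightly sealed low-binding tubes on dry ice. Include each sample's collection year, volume, fluorometric concentration, buffer and colour, along with any fragment traces so that no DNA is spent repeating them. Mark them as irreplaceable and not to be sheared, and request the return of leftover DNA and libraries. Where you have more than about 15 ng, keep a third at home in case the parcel goes astray.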